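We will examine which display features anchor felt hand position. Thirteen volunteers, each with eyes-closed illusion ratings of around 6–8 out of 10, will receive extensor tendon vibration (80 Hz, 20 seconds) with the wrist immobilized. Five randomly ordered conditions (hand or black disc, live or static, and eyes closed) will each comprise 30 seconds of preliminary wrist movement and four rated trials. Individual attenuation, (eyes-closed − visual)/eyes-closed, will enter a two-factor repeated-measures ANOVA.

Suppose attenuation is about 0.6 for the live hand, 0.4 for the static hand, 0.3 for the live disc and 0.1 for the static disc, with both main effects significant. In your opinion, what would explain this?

Since all four scores depend on the eyes-closed rating, I would first ask whether dividing by it could produce your pattern. Ratios misbehave when denominators approach zero or vary widely, but yours lie around 6–8, so one person's differences are weighted at most about a third more than another's. Each person also has the same baseline in all four cells. An error in it shifts and rescales those scores together, without creating a difference between displays or changing their order. With a baseline of 7, your values correspond to raw ratings of roughly 2.8, 4.2, 4.9 and 6.3, which show the same pattern. Any general effect of opening the eyes also cancels between displays, although it could account for the static disc's 0.1.

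I would also ask what separates live from static once the wrist is immobilized. Both displays should then be essentially motionless, so the intended difference is whether the person has just seen the display follow their movement. A live hand might additionally show skin quiver or small twitches, making it more convincing. However, that would have to explain about 1.4 rating points, and you get the same benefit with a featureless disc. The preliminary movement is the likelier source, and because every condition includes it, its aftereffects on muscle spindles should be shared.

I think your result reflects visual evidence of a stationary hand competing with the spindle signal for wrist flexion, with vision weighted more heavily when the display is taken to represent that hand. Looking like a hand adds about 0.3 to attenuation, and having just moved with the hand adds about 0.2. The contributions look roughly additive, so neither requires the other, though thirteen people cannot exclude a modest interaction. Both appearance and recently experienced control anchor the felt hand, and even a disc can do so once it has tracked the person's movement.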